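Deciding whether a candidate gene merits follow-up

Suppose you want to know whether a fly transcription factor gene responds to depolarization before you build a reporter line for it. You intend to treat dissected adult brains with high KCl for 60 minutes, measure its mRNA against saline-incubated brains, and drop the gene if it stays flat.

Extend both incubations to 90 minutes before deciding. Many genes that KCl induces by then are missed at 60, when stress genes dominate and even hr38 and sr are only about twice their baseline. Measure those two markers alongside your candidate, expecting smaller rises than optogenetic or thermogenetic firing produces within an hour in living flies. Those stimuli also induce a largely different set of genes, so a flat result speaks only for KCl. If your gene rises over saline at 90 minutes, keep it. Otherwise, try a second stimulus before dropping it.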